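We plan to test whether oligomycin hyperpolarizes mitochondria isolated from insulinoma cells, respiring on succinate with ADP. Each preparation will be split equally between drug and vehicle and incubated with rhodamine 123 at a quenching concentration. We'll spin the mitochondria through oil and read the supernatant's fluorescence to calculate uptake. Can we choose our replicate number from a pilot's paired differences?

Variable yield is the familiar objection, but splitting each preparation equally deals with it. I would also ask whether your treatment can alter the reporting step, since replication never removes that bias. An inhibitor of cholesterol esterification, for example, lets substrate accumulate, so that labelling after washout overstates the enzyme's recovery.

In whole-cell rhodamine recordings, oligomycin can make the dye-laden mitochondria dimmer, and the lost light is mistaken for extra uptake. For that to happen, mitochondrial light must reach the detector. Your mitochondria will be left under the oil, so their brightness cannot enter the reading. A weaker supernatant signal means that less dye remains outside them.

Go ahead with the pilot. Take the standard deviation of the drug-minus-vehicle differences, choose the smallest effect worth detecting, and run an ordinary paired power calculation, counting each independent preparation once.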